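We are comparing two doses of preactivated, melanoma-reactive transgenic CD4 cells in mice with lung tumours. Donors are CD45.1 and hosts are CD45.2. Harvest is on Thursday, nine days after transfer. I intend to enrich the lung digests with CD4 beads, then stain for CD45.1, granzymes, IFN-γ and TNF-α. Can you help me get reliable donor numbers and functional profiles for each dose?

Leave out the CD4 beads. By day nine, many lung donors may be CD4-negative, and these tend to be stronger killers that co-produce cytokines less often. Discarding them would lower your counts and granzyme readings while exaggerating polyfunctionality.

Stain unenriched digests and select all live CD45.1-positive singlets, judging background from tumour-bearing mice without a transfer. Calculate overall numbers and function from that gate. Afterwards, separate donors by CD4 and describe both subsets. The negative share is hard to predict across models, so measure it in unstimulated cells at each dose.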